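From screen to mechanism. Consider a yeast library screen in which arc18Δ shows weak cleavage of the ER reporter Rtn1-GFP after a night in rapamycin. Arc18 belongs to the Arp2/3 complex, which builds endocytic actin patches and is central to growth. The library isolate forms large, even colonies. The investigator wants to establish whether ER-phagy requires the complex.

A quick overnight blot of a remade knockout could mistake dying cells for blocked ER-phagy. Severe actin-patch defects are poorly tolerated in prolonged rapamycin, and death disrupts reporter processing however many cells are harvested. The library isolate offers little reassurance, because passaging selects suppressors that can restore growth while leaving the screened defect.

When a mutant is healthier than its biology predicts, expect a sick remake. Compare both with the parent at permissive and high temperatures. Sensitivity confined to the remake is indirect evidence of suppression. Death rates are not well quantified, so measure viability early and late in treatment.

If survival is poor, make both the perturbation and the assay brief, since even Arp2/3 inhibitors can kill overnight. Apply 250 µM CK-666 or vehicle for 90 minutes, verify that patch function is lost, and add 200 ng/mL rapamycin. Determine the percentage of Atg11 puncta bearing Atg40 at zero and three hours. A defect flattens the normal, roughly threefold increase. Establish degradation separately in a milder mutant, such as myo5Δ, and confirm that bulk autophagy works.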